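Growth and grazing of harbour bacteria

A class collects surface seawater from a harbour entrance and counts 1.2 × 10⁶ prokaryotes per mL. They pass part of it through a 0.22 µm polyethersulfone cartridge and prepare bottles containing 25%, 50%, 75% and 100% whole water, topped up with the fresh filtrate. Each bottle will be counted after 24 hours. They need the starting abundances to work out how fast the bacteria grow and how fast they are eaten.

Assume that the filtrate still holds about a tenth of the original prokaryotes. Polyethersulfone passes roughly 9-15%, and other materials differ. For whole-water abundance N, whole-water fraction D and passage fraction f, use N₀ = N × [D + (1 − D) × f]. With f = 0.12, the 25% bottle starts near 4.1 × 10⁵ cells per mL. Simple dilution predicts 3.0 × 10⁵, inflating both growth and grazing. Confirm this estimate with time-zero counts. The passing cells are smaller than average and taxonomically different, so dilution also changes the community.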